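Seeing an empty lane on a Western blot, you might say that the protein was lost. Yet after sugar removal with PNGase F, it can still be there. The enzyme turns the sugar-bearing asparagine into aspartate, and that is possibly why an antibody directed at that spot stops binding.

Now take a PCR test for papillomavirus integration, which watches for disruption of one short piece of viral DNA. If the virus breaks somewhere else, that piece amplifies normally and the integration is missed. In both cases, we asked about one small site and took the answer to describe the whole.

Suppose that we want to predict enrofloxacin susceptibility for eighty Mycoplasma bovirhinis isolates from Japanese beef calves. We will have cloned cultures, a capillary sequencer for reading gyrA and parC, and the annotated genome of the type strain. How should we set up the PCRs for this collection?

Notice that we have many field strains and only one model of their genes. Primers copied from it would, like the antibody, miss a form with different binding sites. As with the virus, we would get a normal result from one place while the change lay in another, and we would overestimate susceptibility.

Analogy can't tell you where that other place is. You need to know that most Japanese isolates examined carry parC′, a divergent homolog, and that the Ser80 substitution often appears only there. So design three pairs, for gyrA, parC and parC′, giving 450–550 bp products, with primer 3′ ends on flanking differences between the homologs. Run all three on every isolate, treating failure of both homolog reactions as invalid. Predict low susceptibility when a GyrA Ser83 change accompanies a Ser80 change in either homolog.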